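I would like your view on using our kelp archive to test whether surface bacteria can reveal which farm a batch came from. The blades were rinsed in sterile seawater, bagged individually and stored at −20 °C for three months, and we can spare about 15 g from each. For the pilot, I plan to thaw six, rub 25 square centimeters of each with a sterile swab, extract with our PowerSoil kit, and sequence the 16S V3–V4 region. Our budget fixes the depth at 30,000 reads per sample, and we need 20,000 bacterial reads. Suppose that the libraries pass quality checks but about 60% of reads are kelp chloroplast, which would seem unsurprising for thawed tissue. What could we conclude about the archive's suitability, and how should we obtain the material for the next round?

At 60% chloroplast, we would have at most 30,000 × 0.40 = 12,000 bacterial reads. We need 20,000 ÷ 30,000, or two thirds, to be bacterial, so this preparation would fall short, and our budget rules out sequencing deeper.

It is tempting to blame freezing and collect fresh kelp. Ice can certainly rupture cells and release plastid DNA, but we would have no unfrozen comparison. Kelp's outermost cells are rich in plastids, and rubbing could collect them, along with DNA in the mucilage, from a fresh blade too. We could pay for new material, swab it the same way and meet the same problem.

Could the archive simply have too few bacteria? Rinsing may have removed loose cells, but attached ones should largely remain, and three months frozen should preserve much of their DNA. Passing library checks argues against gross degradation, though it says little about bacterial abundance. The 60% is only a ratio, shaped by our sampling and by primers that also amplify plastids. It cannot condemn the archive or tell us whether farms differ.

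We therefore want to change the collection before changing the source. Grinding would add more host DNA. A gentle wash should abrade less, and pelleting the released cells would leave much of the dissolved DNA behind. It might still collect plastids or miss firmly attached bacteria, but our 15 g portions should let us compare methods on the same blades cheaply.

Let's stay with the archive and obtain the next material by gently washing blade pieces in sterile seawater and extracting the pellet. Before processing the rest, we should compare washing with swabbing on adjacent pieces from six blades, looking for 20,000 bacterial reads without a major loss of taxa. If washing falls short, our fallback is a PCR blocker matched to our kelp's plastid sequence, since a land-plant version may not fit. I think the archive will probably prove usable, though I am much less sure that washing alone will get us there.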